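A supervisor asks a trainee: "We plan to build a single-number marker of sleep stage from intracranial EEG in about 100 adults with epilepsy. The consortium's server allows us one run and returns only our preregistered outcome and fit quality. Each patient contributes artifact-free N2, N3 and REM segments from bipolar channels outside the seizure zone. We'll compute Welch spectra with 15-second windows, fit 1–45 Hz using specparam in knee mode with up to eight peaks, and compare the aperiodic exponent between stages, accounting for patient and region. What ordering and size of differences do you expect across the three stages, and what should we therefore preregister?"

My first instinct is N3 steepest, N2 intermediate and REM flattest, because slow activity dominates deep sleep. With only one run, though, I need to check that this difference actually reaches the number we get back.

Bipolar referencing cancels some widespread slow activity, but local slow waves survive. Fifteen-second windows resolve 1 Hz easily. Excluding the seizure zone limits epileptic contamination, and comparing within patient and region handles stable anatomical differences. Spindles should mostly go into the fitted peaks. So the contrast should still be there when the aperiodic curve is fitted.

That curve has an offset, a knee and an exponent, and the exponent describes only the falloff above the knee. Extra slow power in N3 can be absorbed by a lower knee and a higher plateau without steepening that falloff at all. REM's flatter low-frequency spectrum can likewise become a higher knee, followed by an equally steep or steeper decline. Knee and exponent estimates also tend to rise together. I could therefore get small or reversed exponent differences with excellent fit quality, while the stage information sits in parameters the server never returns.

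Should I request knee frequency instead? I would expect it to be highest in REM and lowest in N3, but in N3 it may approach or fall below the 1 Hz boundary, where it is poorly determined. A fixed-mode fit describes a curved spectrum less faithfully, yet it is stable and turns a moving knee into a change in overall slope, which suits a marker. If the ratio of slow to fast power changes tenfold between REM and N3, which is my guess, then over 1.65 decades the slope changes by roughly 0.6.

The knee-mode exponent carries too much risk of missing the effect. I would preregister the fixed-mode 1–45 Hz exponent, interpreted as overall spectral tilt, predicting N3 > N2 > REM, with adjacent stages tentatively a few tenths apart.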